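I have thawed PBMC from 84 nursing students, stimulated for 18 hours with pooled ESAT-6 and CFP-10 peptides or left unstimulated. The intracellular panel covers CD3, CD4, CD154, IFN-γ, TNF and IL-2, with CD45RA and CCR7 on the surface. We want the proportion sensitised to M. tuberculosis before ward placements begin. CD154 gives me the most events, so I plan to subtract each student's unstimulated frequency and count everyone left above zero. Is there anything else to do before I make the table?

**Best answer:** Change your primary gate to CD4 cells expressing any of IFN-γ, TNF or IL-2. After overnight culture of thawed cells, CD154 alone can greatly overcount sensitised people. Its background is high, and subtraction leaves behind both counting noise and any non-specific activation caused by stimulation. Many students with a negative interferon-gamma release assay (IGRA) could end up in your positive column. The cytokines are usually very low in such people and rise clearly with IGRA conversion.

Then work through these steps.

1. Plot the raw unstimulated frequency of every marker.
2. Export cytokine-positive and total CD4 counts for both wells, counting each cell once. CD154 with a cytokine is informative, but cells expressing it alone belong in a separate column.
3. Compare each student's wells using MIMOSA, a Bayesian mixture model. Failing that, use a one-sided Fisher's exact test with Benjamini–Hochberg correction across students.
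4. Call a responder only when the false discovery rate is at most 0.01 and the stimulated frequency is at least three times background. For example, 0.02% rising to 0.14% meets the fold requirement, whereas 0.24% rising to 0.36% does not, although the differences match.
5. Analyse CD45RA and CCR7 in responders only, since phenotype proportions are not corrected for background.

This rule misses some weak responses, especially after recent infection, so say that beneath your table.

The evidence against CD154 alone is thin, and results differ between laboratories. Check it by putting local IGRA-negative and IGRA-positive donors through your exact protocol, ideally with samples from before and after conversion, and seeing which readout separates them. Unstimulated wells cannot do that job. Meanwhile, describe the CD154-only signal as being of unconfirmed specificity, because its cause is unknown and some heavily exposed people may have real responses without IFN-γ.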